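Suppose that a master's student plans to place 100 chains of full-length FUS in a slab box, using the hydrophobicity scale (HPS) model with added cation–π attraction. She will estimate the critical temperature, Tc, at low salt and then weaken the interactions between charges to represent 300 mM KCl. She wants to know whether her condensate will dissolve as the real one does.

**Her salt acts only through the Coulomb term, so how much does that term affect Tc?**

It has very little effect. Deleting it leaves Tc statistically unchanged in this FUS model, and doubling it hardly helps.

**Why does that undermine her plan?**

Real FUS dissolves at intermediate salt, but weakening a term whose complete removal goes undetected cannot reproduce that response.

**What should she run first?**

She should build her low-salt reference with U = U_HPS + U_cation–π + 4U_DH, where U_DH is the Debye–Hückel Coulomb term at its original screening length, and expect Tc to rise about 4%.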